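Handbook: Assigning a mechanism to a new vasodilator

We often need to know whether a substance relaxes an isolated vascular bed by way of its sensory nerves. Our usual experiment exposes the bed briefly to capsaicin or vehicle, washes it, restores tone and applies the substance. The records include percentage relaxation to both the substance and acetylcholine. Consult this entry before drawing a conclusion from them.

1. Test endothelial nitric oxide (NO) separately. Calcitonin gene-related peptide (CGRP) released by capsaicin can virtually abolish stimulated NO within an hour, while prostanoids keep ordinary acetylcholine relaxation normal. In companion beds, maintain 10 µM indomethacin from 15 minutes beforehand and contract with sodium-substituted 70 mM KCl, removing prostanoids and hyperpolarization respectively. Give 100 nM acetylcholine for one minute, before capsaicin and at dosing time. Include time-matched vehicle beds.

2. Apply 300 nM SNAP for two minutes. Normal relaxation to this NO donor places any deficit in the endothelium.

3. Compare the substance after vehicle and capsaicin at equal phenylephrine tone, under indomethacin, with and without 100 µM nitro-L-arginine (45 minutes minimum). A difference that outlasts NO blockade supports nerves. One that vanishes is ambiguous, because nerves might act through NO.

4. Corroborate with 300 nM CGRP(8–37), because this antagonist tests the pathway without capsaicin.

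5. Write only "capsaicin-sensitive" if these controls are missing, since either mechanism remains possible.

6. Repeat step 1 for every new tissue, because the evidence covers only one laboratory's male rat mesenteries.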